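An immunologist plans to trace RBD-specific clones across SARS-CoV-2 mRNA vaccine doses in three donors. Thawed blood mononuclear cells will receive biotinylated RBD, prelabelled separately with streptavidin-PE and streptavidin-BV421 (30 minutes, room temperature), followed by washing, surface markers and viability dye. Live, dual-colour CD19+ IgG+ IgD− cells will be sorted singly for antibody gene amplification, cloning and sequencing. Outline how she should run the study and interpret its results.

A memory B cell emerges from thawing with its rearranged antibody genes intact and its receptors on the surface. During 30 minutes at room temperature, multivalent RBD clusters those receptors and may start signalling and some internalisation. To be missed, the cell would have to lose most of its surface IgG before the marker stain. Uptake is much slower than at 37°C, however, and internalised probe still fluoresces. Chilling afterwards limits further change during the wait for sorting, and this brief stimulation cannot alter the sequence being recovered.

A cell recognising PE or BV421 takes up only one colour and is excluded, while the viability dye removes sticky dead cells. A streptavidin-specific cell can take up both colours. Such cells would have to rival RBD-specific cells in number to distort the repertoire, which is unlikely after vaccination has expanded the latter to roughly tenths of a percent or more of IgG memory cells. Background matters more at baseline, when true binders are scarce. A streptavidin decoy in a third colour and binding tests on cloned antibodies will measure it.

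The plan is sound. She should sample each donor before vaccination, roughly three to four weeks after each dose and just before boosters. Each probe should be assembled separately and quenched with free biotin before mixing, and single cells sorted promptly into lysis buffer. Paired heavy and light chains should be grouped within donors by V and J usage and junction length and similarity, with representatives expressed to confirm RBD binding.

Lineages recurring across doses indicate persistence, and rising frequencies support recall. Accumulating mutations suggest continued maturation, although improved affinity needs measuring. Newly detected clones may be new recruits or previously unsampled ones, and missing clones need not have died out. The conclusions will describe circulating IgG memory in these three donors.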